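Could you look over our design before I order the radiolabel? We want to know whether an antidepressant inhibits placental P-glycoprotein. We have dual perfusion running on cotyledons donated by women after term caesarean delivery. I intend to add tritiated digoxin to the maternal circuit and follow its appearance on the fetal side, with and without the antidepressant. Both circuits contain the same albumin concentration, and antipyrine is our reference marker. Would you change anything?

Keep digoxin. It becomes a poor probe in mouse placenta, where it seems to dodge P-glycoprotein through gap junctions connecting two syncytial layers. Your tissue is human and has just one such layer, so that shortcut is absent.

Check each cotyledon for leaks, then measure digoxin transfer with vehicle, the antidepressant or a known inhibitor. Normalise to antipyrine and compare conditions, treating each placenta as a replicate. Increased transfer toward the fetal circuit supports inhibition. P-glycoprotein is fairly scarce at term, so let the known inhibitor show how much response is available.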